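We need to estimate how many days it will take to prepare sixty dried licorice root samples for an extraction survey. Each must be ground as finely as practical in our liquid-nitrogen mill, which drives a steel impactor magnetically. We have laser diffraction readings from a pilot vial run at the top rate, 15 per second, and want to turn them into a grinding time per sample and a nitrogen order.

Your schedule depends on grinding time, which depends on rate. Breakage reflects the number of blows and the effect of each. The number is proportional to rate × time, but faster field reversals may shorten the stroke and weaken each blow. That explanation is untested, yet top speed can leave root twice as coarse, and extra minutes may never close the gap. Before budgeting, grind equal loads for equal times at 8, 10, 12 and 15 per second. Take the finest, find the shortest duration at which its size levels off, and calculate days and nitrogen from that program.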